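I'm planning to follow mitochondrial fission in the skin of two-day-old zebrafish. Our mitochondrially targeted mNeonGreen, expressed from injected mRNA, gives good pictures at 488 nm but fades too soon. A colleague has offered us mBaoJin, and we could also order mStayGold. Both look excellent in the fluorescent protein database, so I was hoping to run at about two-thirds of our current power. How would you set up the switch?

Hold off on lowering the power. Database brightness describes purified, mature protein, whereas your signal also depends on how much folds, matures and survives in the fish. Even discounted, it can understate the required power twofold. With membrane-targeted, codon-optimised mRNA at one day, mStayGold is only level with mNeonGreen, mBaoJin is dimmer, and StayGold-E138D reaches about half. The reason to switch is photostability.

I would try mStayGold at your current power and expect mBaoJin to need more. Your tag and stage differ, and those benchmarks rest on one instrument, so measure the ranking yourself.

1. Match the mitochondrial tag and codon optimisation across candidates and mNeonGreen.
2. Co-inject each with mitochondrial mScarlet3 mRNA, about 40 pg each.
3. At two days, image three fields in about 20 embryos per construct at identical settings.
4. Subtract laser-off backgrounds and average green/red per embryo.
5. Divide each candidate's mean by mNeonGreen's to get B. Below saturation, use current power divided by B.

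Confirm that thin mitochondria remain clear, then compare bleaching at matched starting signal, because equal power favours the dimmer protein.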